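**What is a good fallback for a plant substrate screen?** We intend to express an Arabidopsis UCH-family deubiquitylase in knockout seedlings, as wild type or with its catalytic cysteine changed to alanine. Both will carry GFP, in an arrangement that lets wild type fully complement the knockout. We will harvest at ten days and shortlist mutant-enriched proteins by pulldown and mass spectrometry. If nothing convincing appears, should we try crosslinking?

**Best answer:** The bulky tag is the obvious suspect, but complementation argues against it. I would look at what your shortlist throws away unexamined. A filter drawn from the textbook positive removes unconventional positives as a group. In sorting gut bacteria by their surface sugars, for instance, deleting species undetected in the starting sample can delete true binders that were merely scarce.

You would be deleting everything that favours active enzyme. With human UCHL3, that includes the in vitro substrate Ku80, which the alanine mutant fails to bind, probably because it is clogged with free ubiquitin. Your enzyme may or may not do likewise, but if it does, you could blame fleeting interactions for losses caused by the analysis.

Before crosslinking, compare wild type with GFP-only seedlings as a separate discovery experiment. Keep proteins that repeatedly come down with wild type as possible substrates, even when the mutant recovers none. Also probe both pulldowns for ubiquitin. Strong mutant-only bands at 8–17 kDa would suggest a clogged trap, in which case continue with wild type and put its exclusive partners first in line for deubiquitylation assays.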